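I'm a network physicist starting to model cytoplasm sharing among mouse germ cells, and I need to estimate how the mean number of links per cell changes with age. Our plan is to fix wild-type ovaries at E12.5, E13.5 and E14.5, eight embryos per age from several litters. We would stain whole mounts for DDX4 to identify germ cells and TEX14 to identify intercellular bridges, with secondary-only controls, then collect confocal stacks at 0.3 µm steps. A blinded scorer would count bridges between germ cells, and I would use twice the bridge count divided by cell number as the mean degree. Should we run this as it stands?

Twice the edge count over the node count is exactly the mean degree, so my concern is whether the stains identify nodes and edges equally well at each age. DDX4 should label germ cells throughout this window. Bridges are around a micron across, so 0.3 µm steps are reasonable, and these ovaries are small enough for whole mounts. Eight embryos from several litters gives sensible replication, with the embryo as the unit.

That leaves the assumption that one TEX14 spot equals one link. TEX14 is a real bridge component, but it is recruited to the midbody as cytokinesis is converted into a stable connection. These ages span the change from mitotic divisions to meiotic entry, so the mixture of new and mature bridges is changing. Young connections could stain weakly and be missed. Cysts also fragment during this period, and a severed bridge can leave a remnant that may retain TEX14. In tightly packed germ cells, a remnant lying between two DDX4-positive cells could easily be scored as a link.

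Both errors could vary with age, which is precisely the dependence being estimated. Secondary-only controls cannot catch either, because one is absent signal and the other is real antigen in the wrong structure. Blinding and more embryos won't remove that bias. I am confident the ambiguity exists, though unsure how much it would distort the slope.

I would therefore not run it quite as it stands. I would add an independent bridge marker such as RACGAP1, to see whether the fraction of bridges carrying TEX14 changes with age. I would also add a membrane label and count an edge only where a ring sits in a neck joining two germ cells. With those additions the formula should give a defensible structural mean degree, which I would treat as the capacity for cytoplasm sharing.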